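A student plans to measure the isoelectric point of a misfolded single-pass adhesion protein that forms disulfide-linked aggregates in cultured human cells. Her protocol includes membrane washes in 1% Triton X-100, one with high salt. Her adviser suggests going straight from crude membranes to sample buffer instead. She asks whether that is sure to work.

**1. What can the original protocol do to such a target?**

With certain overexpressed single-pass proteins in Saccharomyces cerevisiae, Triton washing enlarges the aggregates. They then resist reducing focusing buffer and are discarded in the pellet.

**2. Does the adviser's approach work?**

Yes, for dissolving those yeast aggregates. Unwashed membranes release them almost completely into 7 M urea, 2 M thiourea, 2% CHAPS and 75 mM DTT, and the DTT is required. That success has not been established in human cells, and sharp focusing is a separate matter.

**3. What should she do with her cells?**

She should compare three portions of one preparation: unwashed, washed by the protocol, and washed likewise without Triton. Each is extracted in that buffer and centrifuged at 16,000 × g for 45 minutes at 20°C. She then immunoblots matching proportions of input, washes, extract and pellet in reducing SDS buffer. If no extract holds most of the target, the question stays open and she tries SDS or guanidine with reductant. If all do, she keeps the wash. If detergent diverts target into washes or pellet, she follows her adviser.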